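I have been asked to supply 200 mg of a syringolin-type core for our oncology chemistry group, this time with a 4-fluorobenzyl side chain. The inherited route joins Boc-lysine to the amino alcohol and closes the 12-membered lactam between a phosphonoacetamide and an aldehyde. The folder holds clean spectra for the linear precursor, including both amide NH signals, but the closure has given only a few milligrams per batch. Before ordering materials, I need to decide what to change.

With two secondary amides, this chain probably spends little time folded for closure. A temporary 2,4-dimethoxybenzyl (Dmb) group should help, and its position is my main decision.

My instinct is to bend the chain at the central amide. However, that nitrogen is attached to the carbon next to the aldehyde, where Dmb can shut down cyclization, presumably by crowding. I will put it on the lysine ε-nitrogen, which means introducing it before the phosphonoacetyl group. I will also replace Boc with Cbz, since the bulkier carbamate tends to close less well.

1. I will stir Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol overnight at 40 °C, then collect the solid.
2. I will acylate that secondary amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. I will couple 4-fluorophenylalaninol using PyAOP and DIPEA, leaving its hydroxyl free.
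4. I will oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes and wash with thiosulfate and bicarbonate.
5. I will add the crude aldehyde over two hours to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, reaching about 5 mM, then stir overnight at room temperature.
6. I will remove Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane would risk a stubborn N-benzyl impurity.

For ordering, I will assume that roughly four fifths cyclizes. I need a vinyl coupling near 15 Hz to establish the E-alkene and a mass spectrum to exclude dimer. Leftover aldehyde would send me back to look for crowding around it.

The steric explanation is an inference, and direct evidence on the two sites is slim. I will take a small portion through closure before committing the batch.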